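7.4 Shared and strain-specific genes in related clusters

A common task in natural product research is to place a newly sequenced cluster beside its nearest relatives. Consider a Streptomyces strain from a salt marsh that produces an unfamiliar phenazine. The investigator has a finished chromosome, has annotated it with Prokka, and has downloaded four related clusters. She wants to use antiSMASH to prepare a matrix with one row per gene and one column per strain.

She should supply all five sequences as plain nucleotide FASTA, running each with `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir <out> <sequence.fasta>`.

Annotated input is risky because Prokka, unless told otherwise, sacrifices a coding sequence to any overlapping RNA prediction. Even an implausible tRNA on the complementary strand can displace a conserved enzyme. Since antiSMASH predicts genes only for records lacking them, the matrix would show a false loss.

Rows are then assigned by protein similarity and gene order, and blanks are verified with tblastn. Existing annotations remain acceptable when curated or confirmed complete across the region.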